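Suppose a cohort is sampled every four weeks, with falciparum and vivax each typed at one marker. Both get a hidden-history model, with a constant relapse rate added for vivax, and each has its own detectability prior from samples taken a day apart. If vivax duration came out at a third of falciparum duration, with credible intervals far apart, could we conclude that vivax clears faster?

**Best answer:** Many readers will ask whether you have allowed for vivax being harder to detect, but your separate, measured priors already do that.

The larger difficulty is that in one of your two groups, the thing being timed can restart looking just as it did before. That gives a model an extra way of explaining a long string of sightings. If it overuses that explanation, two groups with equal lifetimes will appear to differ.

Vivax can relapse from the liver with the same allele, whereas falciparum has no dormant liver stage. Single-locus relapse models are known to overuse the option, dividing one lengthy vivax infection into a series of short ones. Falciparum duration is generally recovered, although it too falls short when detectability is low or the Weibull shape is small. Your contrast could therefore arise with no real difference in clearance, and the credible intervals wouldn't reveal that.

So no, these estimates alone wouldn't support the claim. The vivax figure is probably a lower bound, with a true mean that may be far longer, and the fitted time to relapse is likely to be short as well.

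Simulate each species separately under your visit schedule, across plausible shapes and detectabilities, and vary the vivax relapse rate. Be sure to include vivax infections lasting as long as your falciparum estimate, and longer. Refit without touching the priors. If those cases return vivax estimates like yours, report that your data cannot rank the species.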